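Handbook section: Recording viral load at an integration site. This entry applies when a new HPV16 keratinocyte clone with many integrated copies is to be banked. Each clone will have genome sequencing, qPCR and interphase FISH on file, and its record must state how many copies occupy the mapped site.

1. Leave the field blank initially. W12 subclones carry additional virus-only arrays even with one breakpoint pair, one focus and matching viral and flanking counts.
2. Run two-color fiber-FISH, including fibers lacking flanking signal. Spaced viral signals mark alternating arrays, and continuous ones mark virus-only arrays.
3. Southern-blot the sequenced passage, because fiber proportions cannot measure shares. Use a non-cutter to reveal episomes and a separate single-cutter to resolve junction bands from genome-length DNA.
4. Enter total copies multiplied by the junction bands' signal fraction, since genome-length signal represents head-to-tail repeats or episomes.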